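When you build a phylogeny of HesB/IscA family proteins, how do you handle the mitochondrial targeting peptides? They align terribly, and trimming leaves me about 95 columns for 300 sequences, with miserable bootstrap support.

I would remove the targeting peptides before aligning, since they evolve too quickly to give reliable positional homology. Your 95 columns are close to the whole conserved domain, so poor support is expected: there is too little information to resolve 300 sequences.

Locate the domain using the family HMM and bacterial homologues, realign with MAFFT L-INS-i, and trim only very gappy columns. Check that the two conserved C-terminal cysteines survive, because automatic domain boundaries can clip them.

Then reduce the set to about 60 to 100 representatives, dropping fragments and near duplicates while retaining ISCA1, ISCA2, plastid proteins and the main bacterial groups, especially alphaproteobacteria. Run IQ-TREE with model selection that includes LG+C20, and 1,000 replicates each of ultrafast bootstrap and SH-aLRT. Look for values of at least 95 and 80, respectively, and collapse weak branches. You can place the omitted sequences afterwards with EPA-ng.

If you need all 300 in the inference, transfer bootstrap is less sensitive to a few wandering sequences, but label it clearly because its values run higher. For subfamily assignment, a similarity network plus bacterial gene neighbourhoods may serve better. For organismal history, concatenate orthologues with other ISC proteins, such as IscS and IscU, after checking for conflict. Supported subfamilies on an unresolved backbone are a perfectly reportable result.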